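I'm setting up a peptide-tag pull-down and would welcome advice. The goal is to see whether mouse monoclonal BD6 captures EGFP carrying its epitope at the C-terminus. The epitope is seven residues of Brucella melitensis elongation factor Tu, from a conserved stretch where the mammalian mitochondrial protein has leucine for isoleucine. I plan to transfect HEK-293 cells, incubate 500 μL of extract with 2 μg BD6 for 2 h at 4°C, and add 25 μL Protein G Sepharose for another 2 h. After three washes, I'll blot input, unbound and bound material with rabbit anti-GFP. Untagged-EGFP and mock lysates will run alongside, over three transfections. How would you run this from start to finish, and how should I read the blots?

Let's count binding sites. Our 2 μg of antibody supplies about 27 pmol, enough for roughly 0.7 μg of EGFP, and the beads have ample antibody capacity. Transfected extract may contain several micrograms of EGFP, so successful capture can leave a strong unbound band.

Could mitochondrial EF-Tu compete? BD6 may tolerate the leucine substitution, but we would roughly expect 5 to 20 pmol of that protein against 100 pmol or more of tagged EGFP. Even equal affinity would only trim recovery, and anti-GFP will not detect it. It would matter for claims about purity, but hardly for capture.

We can harvest at 24 to 48 hours, lyse cold in mild nonionic detergent with protease inhibitors, clarify, match protein concentrations and save input. After your two incubations, we keep the unbound material, wash three times and elute in hot SDS buffer. We load about 2% of input and unbound beside half the eluate, using a mouse-adsorbed secondary to avoid detecting the 25 kDa light chain.

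A bound band near 28 kDa in tagged samples, absent or faint in untagged and mock samples despite comparable EGFP inputs, demonstrates tag-dependent capture. The plan should work as written, without needing to deplete the extract.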